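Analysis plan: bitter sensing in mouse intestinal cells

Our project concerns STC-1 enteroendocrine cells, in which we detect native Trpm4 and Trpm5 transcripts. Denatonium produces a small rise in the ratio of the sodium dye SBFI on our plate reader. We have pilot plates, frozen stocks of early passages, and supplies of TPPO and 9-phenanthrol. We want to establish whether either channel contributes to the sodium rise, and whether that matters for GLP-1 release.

The primary test will be knockdown, because blockers can change the SBFI signal themselves. In HGT-1 gastric cells, 500 μM TPPO alone raises it about as much as 3 mM caffeine, and the pair gives roughly double the caffeine response, although silencing TRPM5 removes most of caffeine's effect. Nicotine lowers resting sodium there, while 9-phenanthrol overlaps SBFI's spectrum and washes out incompletely. The TPPO evidence covers one line at one high dose, so we will check its behavior in ours.

1. We will silence Trpm4 and Trpm5 separately, alongside mock and non-targeting controls, and verify by qPCR. A transcript loss of 40–70% can suffice.
2. Every group will receive vehicle and denatonium in separate wells. Because responses may be only a few percent, we will use six wells per condition in at least four independent experiments.
3. We will read every five minutes with 340/380 nm excitation and 500 nm emission, comparing ratios (R) at 30 minutes.
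4. Each group's response will be R(denatonium)/R(vehicle) − 1, and fractional inhibition will be 1 − response(knockdown)/response(non-targeting). A reproducible reduction will support involvement.
5. Any blocker will first be titrated alone to find a dose that leaves the baseline unchanged. We will then run vehicle, agonist, blocker and combination, comparing combination minus blocker with agonist minus vehicle. If no dose qualifies, we will rely on knockdown, since subtraction may not reveal inhibition. An unchanged or larger signal with TPPO will not exclude TRPM5.
6. We will check that the rise vanishes in sodium-free buffer and is absent with a stimulus acting through another pathway. Elemental mass spectrometry will provide confirmation if available. SBFI percentages will not be reported as concentration changes.
7. GLP-1 release will be assayed separately, because secretion may fall much less than the sodium response.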